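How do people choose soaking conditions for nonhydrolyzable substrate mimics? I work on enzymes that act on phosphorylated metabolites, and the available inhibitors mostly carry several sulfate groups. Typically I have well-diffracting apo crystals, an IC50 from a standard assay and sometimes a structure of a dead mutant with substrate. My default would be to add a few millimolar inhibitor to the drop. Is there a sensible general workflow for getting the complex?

Let inhibition measurements choose the soaking pH. Your drop was optimized for crystal growth, and the mutant structure only shows that the substrate binds there. A sulfated mimic has different protonation behavior, and its potency can fall by around two orders of magnitude within 2.5 pH units, leaving the site vacant.

Collect IC50 values at constant substrate concentration [S], starting at the crystallization pH and continuing well beyond the activity optimum. For a competitive inhibitor, calculate Ki = IC50/(1 + [S]/Km), with Km determined at each pH. If binding is already tight under growth conditions, your default is fine.

Otherwise, transfer crystals to the pH of strongest inhibition that still preserves diffraction. Use a new solution with several hundred millimolar buffer, so that neither ligand nor transferred liquid moves the pH, and push the inhibitor toward its solubility limit. Carry all three settings into the cryoprotectant, then look for the complete ligand in an omit map.

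This advice rests on sparse evidence, so your own pH series is the test of whether it applies.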